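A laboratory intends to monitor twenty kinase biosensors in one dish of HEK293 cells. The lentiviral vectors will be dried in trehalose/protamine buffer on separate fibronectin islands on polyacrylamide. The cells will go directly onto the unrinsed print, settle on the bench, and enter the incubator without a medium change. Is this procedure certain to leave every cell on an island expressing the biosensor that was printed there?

It is the right procedure, but a few cells can still express a neighbour's biosensor. Cells within an unrinsed island respond largely alike, probably because undisturbed vector mostly stays where it was printed. Adding a wash to remove the exceptions is counterproductive, since rinsing either before seeding or after attachment increases cross-contamination.

Seed at 40% confluence, allow 30 minutes at room temperature, and move the dish to 37 °C and 5% CO₂ in its original medium. Image at two to three days. Deal with the remaining strays during analysis: before taking an island's mean, remove sub-regions that are unusually bright or whose time course disagrees with the rest.

The residual mixing can be measured by printing two colours on adjacent islands and leaving some islands without vector. Determine the fractions of wrong-colour cells on the former and fluorescent cells on the latter. High fractions without rinsing suggest carry-over during printing, vector release or relocating cells.

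The laboratory should keep its unrinsed procedure, adopting a rinse only if it does better than unrinsed dishes printed in the same run.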